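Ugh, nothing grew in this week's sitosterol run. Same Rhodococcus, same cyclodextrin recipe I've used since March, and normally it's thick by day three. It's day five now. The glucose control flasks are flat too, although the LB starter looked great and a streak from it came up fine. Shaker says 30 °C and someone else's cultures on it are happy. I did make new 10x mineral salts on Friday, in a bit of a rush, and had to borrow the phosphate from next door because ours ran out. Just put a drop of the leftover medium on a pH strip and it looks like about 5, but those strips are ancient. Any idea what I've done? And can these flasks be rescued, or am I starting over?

My bet is that the borrowed phosphate was the wrong form, probably monobasic where your recipe calls for dibasic. That would give a pH around 4.5 to 5, matching your strip and low enough to stall Rhodococcus. The flat glucose controls and healthy starter already point to the mineral base.

Check the leftover medium with a calibrated pH meter, then read the borrowed bottle's label, including the hydration state. If the pH is actually near 7, suspect something left out in the rush, most likely nitrogen, then magnesium or trace elements, or a mistake in diluting the 10x. Remaking the salts is quicker than tracking that down.

If they are acidic, the flasks can probably be rescued. Titrate a measured sample to pH 7 with 1 M NaOH, then add the scaled amount of sterile base to the others while swirling. Neutralizing monobasic phosphate gives you essentially the intended buffer, with a little extra sodium. Reinoculate from a fresh starter, since the original cells may lag after five days in acid. The sitosterol and cyclodextrin should be fine, and growth in the glucose flasks within a day or two will confirm the diagnosis.

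That's good enough if you only need biomass. For rates, yields or comparisons with your runs since March, start over, because the salt content and inoculum history will differ. Either way, put a starter on today and make fresh salts with the right phosphate, checking that the diluted medium is at your usual pH before adding the sitosterol and cyclodextrin. If a glucose control still won't grow, test a colleague's working salts alongside yours and replace the trace element stock. Pull Friday's bottle off the shelf before anyone else uses it.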